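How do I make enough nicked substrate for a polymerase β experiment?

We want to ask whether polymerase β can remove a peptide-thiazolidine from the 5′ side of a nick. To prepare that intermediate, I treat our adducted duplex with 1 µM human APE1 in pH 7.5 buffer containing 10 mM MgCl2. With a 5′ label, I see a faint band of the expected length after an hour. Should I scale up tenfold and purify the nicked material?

Best answer: Don't scale up yet, because that band may come from contaminating free abasic DNA. It gives the same 5′-labelled product, and APE1 cuts it readily in your buffer while barely touching the adduct. You could end up giving polymerase β a nick with no peptide on it.

Switch to 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. The low magnesium is the main improvement, but carried-over EDTA can sequester all of it, so check your stocks. Anneal just before use, since the adduct reverts faster in duplexes.

Titrate APE1 around 20 nM at 30°C. Once the rate plateaus, only longer incubation helps; expect a half-life of roughly a quarter of an hour. That guide comes from one short peptide in one sequence, so measure your own. Follow the adduct band as a fraction of lane signal, with an enzyme-free control.

Finally, use a 3′ label and 20% urea-PAGE. The downstream fragment should run more slowly than the ordinary abasic product, showing that the peptide remains attached. Scale up once you see it.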